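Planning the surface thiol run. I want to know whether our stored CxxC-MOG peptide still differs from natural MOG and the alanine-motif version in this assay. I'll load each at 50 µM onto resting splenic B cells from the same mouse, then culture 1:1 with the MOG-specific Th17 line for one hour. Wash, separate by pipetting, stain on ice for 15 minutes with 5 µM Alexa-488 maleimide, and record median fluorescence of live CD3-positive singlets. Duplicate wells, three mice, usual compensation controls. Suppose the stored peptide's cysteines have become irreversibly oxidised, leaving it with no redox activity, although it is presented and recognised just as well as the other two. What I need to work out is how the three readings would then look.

Maleimide on ice mainly reports accessible free thiols on the cell surface. An active CxxC peptide could raise that signal by reducing T cell surface disulfides. Irreversibly oxidised cysteines, such as sulfinic or sulfonic acids, can neither do this nor react appreciably with maleimide, and cellular reductants would not be expected to restore them. The stored peptide therefore contributes no signal by either route.

The live B cells are another possible source, since they can release thiols or oxidoreductases, and antigen recognition can itself increase T cell surface thiols. Both could lift the readings above those of unstimulated cells. To separate the three conditions, however, these effects would have to depend on which peptide was loaded. The B cells come from the same mouse, the cell ratio and timing match, and presentation and recognition are stipulated to be equal. Even a substantial contribution should thus be shared, and soluble thiols are washed away before staining. The alanine version also controls for the added flanking residues, leaving only the inert oxidised side chains as a difference.

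Unequal conjugate formation could also matter, because an attached B cell adds its own fluorescence to a CD3-positive event. Equal recognition gives little reason for such an imbalance, however. Pipetting and singlet gating remove most conjugates, the live gate excludes brightly stained leaky cells, and the median is insensitive to the few that escape.

The three readings should therefore be approximately equal within each mouse, with the stored CxxC peptide matching natural MOG and the alanine version. All should show clear baseline staining, possibly raised by activation, with no CxxC-specific increment. In a real run, freshly prepared active CxxC peptide giving a higher reading alongside them would confirm that the flat result reflects lost activity and that the assay could detect a difference that day.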